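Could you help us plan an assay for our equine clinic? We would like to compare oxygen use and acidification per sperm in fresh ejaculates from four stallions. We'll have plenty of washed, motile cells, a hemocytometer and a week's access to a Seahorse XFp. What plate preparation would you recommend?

Try suspensions before buying adhesive, which you may not need. Unattached B6D2F1 mouse sperm, at about 8 × 10⁶ per 200 µl, give stable rates with complete oxygen recovery between readings. Stallion sperm need their own check, so record eight untreated cycles at that load, then inject rotenone plus antimycin A, each at 1 µM.

Divide rates by the sperm in the 2 µl chamber, using post-run concentrations. Look for deposits before mixing to count, because this assumes uniform dispersion and unequal settling could misrank your stallions. If oxygen rebounds fully, rates hold from cycle three and the inhibitors cut respiration, go ahead unattached.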